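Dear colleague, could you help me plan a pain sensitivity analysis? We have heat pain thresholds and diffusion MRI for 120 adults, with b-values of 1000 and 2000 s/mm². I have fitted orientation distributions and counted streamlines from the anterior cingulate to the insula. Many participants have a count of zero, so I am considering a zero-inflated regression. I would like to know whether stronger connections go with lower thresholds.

Start by rebuilding the counts with reweighted orientations. In the deep frontal crossing region, align participants, compute the standard deviation across people for every voxel and direction, and divide each person's corresponding amplitude by it. Then repeat your tracking unchanged. Your zeros probably arise because dominant front-to-back bundles pull streamlines off the lateral route, and your regression would mistake that for biology. Reweighting strengthens faint directions that people share. Confirm that recovered paths follow the extreme capsule, then model both sets of counts. Validation is sparse, and absent for multi-tissue deconvolution.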